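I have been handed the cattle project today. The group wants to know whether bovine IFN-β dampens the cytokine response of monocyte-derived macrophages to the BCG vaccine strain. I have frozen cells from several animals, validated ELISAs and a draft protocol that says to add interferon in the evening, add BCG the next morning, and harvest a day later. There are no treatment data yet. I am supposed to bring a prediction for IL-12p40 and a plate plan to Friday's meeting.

My first thought is that interferon induces IL-10, so p40 should drop. But that evening addition bothers me. In mouse macrophages infected with M. tuberculosis, IFN-β given within about two hours before infection lowers p40 and TNF-α, whereas an 8–12 hour lead raises them. IL-10 goes up either way, so it cannot tell me the direction.

The evidence for that reversal is narrow, and I am changing both the cells and the bacterium. I will present opposite predictions for the two schedules as hypotheses, and build the plate around them.

1. I will hold the dose constant and add IFN-β 12, 8, 4, 2 and 0 hours before BCG. All wells will be infected together and harvested 24 hours later. This matters most, since the draft could only answer for one schedule.
2. I will leave the interferon in throughout and give controls matching vehicle additions. Washing only the early wells would mix up lead time with continued exposure.
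3. For each animal and lead, I will divide treated p40 by that of matched BCG-only wells. Independent runs will show the effect size and where, if anywhere, the ratio crosses one.
4. I will also assay IL-10, TNF-α and IL-1β. In the mouse system, IL-1β suppression fades with a long lead without reversing. I will claim a p40 reversal only if simultaneous addition suppresses it in the same run.
5. I will repeat each schedule with IL-10 neutralized, comparing fold changes against controls that also receive the antibody, because the baseline should rise.
6. If the group asks about the cells' own interferon, that needs a separate receptor blockade or deletion arm. Without added IFN-γ, receptor-deficient mouse cells make less p40, so I cannot simply invert the effect of simultaneous addition.

On Friday I should also say that extra p40 would establish neither bioactive IL-12p70 nor better protection in vaccinated cattle.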